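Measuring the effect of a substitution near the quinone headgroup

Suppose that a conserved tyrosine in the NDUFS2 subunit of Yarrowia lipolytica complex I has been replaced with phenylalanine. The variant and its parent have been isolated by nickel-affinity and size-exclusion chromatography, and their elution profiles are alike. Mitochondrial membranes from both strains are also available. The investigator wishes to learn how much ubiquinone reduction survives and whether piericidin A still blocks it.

The appropriate electron donor is deamino-NADH (dNADH), even for purified enzyme. Yarrowia possesses an alternative dehydrogenase, NDH2, that can accompany complex I through both columns. It reduces decylubiquinone with NADH and is unaffected by piericidin, so an inactive variant can appear both active and resistant. Its abundance differs between preparations, which rules out a fixed correction, but it scarcely oxidizes dNADH.

Each sample is assayed with 200 µM dNADH and 200 µM decylubiquinone, with and without 1 µM piericidin. Specific activity in µmol/min/mg is the absolute slope per minute of A340 minus A380, divided by the product of 4.81 mM⁻¹ cm⁻¹, path length in cm and protein concentration in mg/mL. Parallel NADH reactions expose NDH2 as additional inhibitor-insensitive turnover.

Inhibited wild type defines the background. A variant that remains at this level regardless of piericidin has no detectable activity, whereas an inhibited rate clearly above it warrants an inhibitor titration. Only rates exceeding background should be normalized to complex I content, since correcting membranes for one-quarter content also multiplies their background by four.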